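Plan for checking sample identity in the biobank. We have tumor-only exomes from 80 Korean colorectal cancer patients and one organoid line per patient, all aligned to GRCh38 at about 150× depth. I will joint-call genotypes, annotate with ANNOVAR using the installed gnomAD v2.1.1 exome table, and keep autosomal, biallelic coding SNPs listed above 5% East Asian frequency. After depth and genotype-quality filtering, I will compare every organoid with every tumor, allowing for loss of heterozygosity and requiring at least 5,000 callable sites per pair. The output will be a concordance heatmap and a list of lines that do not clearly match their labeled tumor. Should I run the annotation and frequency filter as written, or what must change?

Your heatmap will record agreement at a selected set of SNPs, while you want to know whether two samples came from the same person. The first link is the frequency lookup. gnomAD v2.1.1 was built on GRCh37, but ANNOVAR distributes a lifted-over hg38 exome table and selects its files by the build you specify. A missing table would produce an error, and even a misnamed GRCh37 table would leave too few matches to meet your 5,000-site minimum. The few sites lost in liftover hardly matter, since identity depends on no particular locus.

The next link is whether those sites represent the patient despite the lack of a matched normal. Coding SNPs above 5% in East Asians are overwhelmingly germline, and even a hypermutated colorectal tumor will alter very few of them. The East Asian frequencies suit Korean patients, and at 150× you should retain comfortably more sites than you require. Some alleles will be nearly fixed, raising background concordance, but thousands of informative sites will remain.

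Agreement could also fall without identity changing. A pure organoid can look homozygous where stromal cells keep the bulk tumor heterozygous, which your allowance for loss of heterozygosity covers. That allowance will not make strangers look alike, because unrelated people carry opposite homozygous genotypes at many sites and true pairs almost never do. Comparing every organoid with every tumor also supplies 79 presumed nonmatches per line, so you will see the background directly and can trace a swap within the collection.

Run the annotation and frequency filter as written. I am confident that they will provide enough reliable markers to distinguish matching lines from mislabeled ones.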